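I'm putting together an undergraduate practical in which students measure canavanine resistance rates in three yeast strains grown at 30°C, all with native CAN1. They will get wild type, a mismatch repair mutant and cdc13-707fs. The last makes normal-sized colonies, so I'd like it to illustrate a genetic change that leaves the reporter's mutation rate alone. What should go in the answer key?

Put down a roughly sevenfold increase for cdc13-707fs. Its healthy colonies conceal mutation-prone single-stranded DNA extending some 70 kb from chromosome V's left telomere, and native CAN1, at 33 kb, is well inside that stretch.

Before term, compare it with wild type at 30°C using at least twelve colonies each. Solve μ = f/ln(Nμ), with f the mutant frequency and N the cells per colony, and compare median rates. For your unaffected example, try moving the only CAN1 just beyond 90 kb in both strains, and hand out that pair when their rates match.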